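How can an active compound do nothing to healthy-looking cells? I've been reading that insulin-producing cells purified from adult rats divide in response to glucocorticoids if dosing begins within three days, yet can lose that response within a week of serum-free culture. Nobody knows why. What I take from this is that the time before an assay is itself a treatment, even when its effects are invisible.

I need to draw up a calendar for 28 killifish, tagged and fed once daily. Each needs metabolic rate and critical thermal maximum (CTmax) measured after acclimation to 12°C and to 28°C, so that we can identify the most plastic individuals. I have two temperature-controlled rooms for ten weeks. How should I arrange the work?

Whichever temperature comes first becomes the background to the second test, like those days in the dish. The resemblance is only a pattern, and simply testing sooner won't help my fish. Killifish that have been acclimated and tested warm remain about 1°C higher in CTmax, and lower in metabolism, after a month of cold. Any that I started warm would seem less flexible in tolerance and more flexible in metabolism.

Cold history doesn't detectably alter warm readings, so mixing orders would leave the bias uncancelled and muddle my ranking. I'll give all 28 four weeks at 12°C, measure metabolism and then CTmax, and repeat after four weeks at 28°C. That should avoid the carryover, although the precaution is untested. Extra fish will stay at constant temperature and be tested on both occasions, to expose time and retesting effects.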